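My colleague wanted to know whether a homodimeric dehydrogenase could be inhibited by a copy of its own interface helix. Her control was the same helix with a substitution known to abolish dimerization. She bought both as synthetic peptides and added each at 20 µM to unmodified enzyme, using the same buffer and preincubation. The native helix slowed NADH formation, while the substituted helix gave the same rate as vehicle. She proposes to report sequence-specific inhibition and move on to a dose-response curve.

Her control is appropriate, and she should proceed.

A point-mutant motif becomes a doubtful control when it is fused to the protein it is meant to leave alone. The linker can hold it beside an intact interface at an effective concentration in the millimolar range, where even badly weakened binding may fill the site. A scrambled motif is the safer choice for such fusions.

These helices were added as free peptides, so their concentration is simply the 20 µM she pipetted. Nothing holds the mutant near the enzyme to compensate for lost affinity. For illustration, a free peptide with a dissociation constant of 1 mM would occupy only about 2% of available sites at that dose. Her mutant also matched vehicle with the very enzyme and buffer used for the test, which directly shows that it is inert there.

She can report that inhibition depends on the helix sequence without ordering a scramble. For the dose-response curve, she should titrate both peptides over the same range, hold enzyme, solvent and preincubation time constant, and fit replicate initial rates as usual.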